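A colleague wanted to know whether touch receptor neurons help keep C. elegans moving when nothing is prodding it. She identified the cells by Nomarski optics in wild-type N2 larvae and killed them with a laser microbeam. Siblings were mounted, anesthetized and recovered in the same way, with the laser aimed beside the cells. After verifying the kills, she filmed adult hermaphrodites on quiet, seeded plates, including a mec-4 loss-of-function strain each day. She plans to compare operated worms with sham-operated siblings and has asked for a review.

Go ahead with the comparison of operated and sham-operated siblings. The shams are the appropriate reference for this experiment.

The question to ask of any ablation control is whether the tool could have harmed the neurons before it was switched on. That concern arises when touch cells express miniSOG, which can impair crawling even in darkness. Illuminated and dark siblings may then look alike because they share a defect, and the dark carriers must be compared with transgene-free animals before a null means anything. Experience with that defect varies between labs, so anyone using such a line should measure it themselves.

These worms, however, are plain N2. They express no ablation protein and carry no insertion, so the controls are already transgene-free. Mounting, anesthesia and laser exposure are covered by the sham procedure.

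She can finish in the usual way:

1. Include animals on the basis of verified kills and absence of collateral damage, judged without knowing their speeds.

2. Use the same recording window for everyone. Settling for 30 minutes and recording for 15 is reasonable. Her undisturbed hermaphrodites on food are a good choice, because the lethargy of touch-insensitive mutants is much weaker off food and mutant males remain active.

3. Confirm that the mec-4 strain is slower than the shams, which shows that the assay can reveal the expected phenotype.

4. Estimate mean operated speed minus mean sham speed, with a confidence interval that accounts for plate and day.

If operated animals are slower, she can conclude that the cells she removed promote spontaneous crawling in this setting. If the interval sits tightly around zero while the mutant is slow, she can report that their removal had little effect. Neither reading requires another control strain.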